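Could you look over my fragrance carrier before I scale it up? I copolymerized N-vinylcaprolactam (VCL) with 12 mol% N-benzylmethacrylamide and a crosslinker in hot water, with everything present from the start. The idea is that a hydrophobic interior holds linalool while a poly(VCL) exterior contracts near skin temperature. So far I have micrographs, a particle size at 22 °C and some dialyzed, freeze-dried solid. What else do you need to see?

I need evidence that the particles contain VCL. Fast-reacting pyrazole methacrylamides with hydrophobic groups close to the backbone can shut it out, leaving uniform but thermally inert particles at around 15 mol% feed. Whether your benzyl monomer does likewise is uncertain, and that loading is no general threshold. Your present data cannot settle it.

Run proton NMR on m grams of solid in deuterated chloroform. Add a weighed standard whose signal avoids your aromatic peaks, such as dimethyl terephthalate. Divide each integral by its proton count, take the benzyl-to-standard ratio, and multiply by standard moles to get n. Disregarding crosslinker, VCL moles are v = (m − nM)/139.2, where M is your comonomer's molar mass. Check n/(n + v) against 0.12, then look for reversible shrinkage between 20 and 50 °C.

If VCL is scarce, give it and the crosslinker roughly three minutes of polymerization before adding comonomer, then repeat the assay and imaging. Also consider a long-spacer methacrylate, since that choice avoids enrichment among the pyrazoles.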